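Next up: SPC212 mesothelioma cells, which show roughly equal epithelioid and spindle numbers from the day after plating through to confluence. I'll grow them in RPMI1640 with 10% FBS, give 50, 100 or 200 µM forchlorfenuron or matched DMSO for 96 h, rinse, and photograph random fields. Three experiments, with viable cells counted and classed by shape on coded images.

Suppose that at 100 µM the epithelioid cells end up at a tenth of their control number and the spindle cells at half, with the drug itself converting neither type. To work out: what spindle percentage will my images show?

Counting cells by shape works when shape is a reasonably stable property of the cell and does not simply reflect its surroundings. Many cultured lines look elongated when sparse and polygonal when crowded. That could matter here, because the treated wells will hold only about 30% as many cells as the controls, and lower density alone could masquerade as selection for spindle cells. However, SPC212 is described as keeping roughly equal proportions from the day after plating through to confluence, which should span the relevant densities. Density is therefore unlikely to shift the classification much, and conversion by the drug is excluded by the premise.

The method also relies on the cells left after rinsing being representative of the viable population. Spindle cells might attach differently from epithelioid cells, particularly after treatment. The loss would have to be large and selective, though: washing away a fifth of the surviving spindle cells and none of the others would lower the result by only about three percentage points. A gentle rinse of adherent cultures should mainly remove dead cells, which are excluded anyway. Similarly, the greater length of spindle cells causes little bias provided that each cell is counted once, by its nucleus or centre, and not by the area it covers.

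For every 100 control cells, there are about 50 of each type. At 100 µM, these become 5 epithelioid and 25 spindle cells, so the spindle share is 25 out of 30. The images should show about 83% spindle cells, against about 50% in the DMSO controls. This enrichment occurs even though the absolute spindle number is half that of the control, so cells per field should be reported alongside the percentage.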